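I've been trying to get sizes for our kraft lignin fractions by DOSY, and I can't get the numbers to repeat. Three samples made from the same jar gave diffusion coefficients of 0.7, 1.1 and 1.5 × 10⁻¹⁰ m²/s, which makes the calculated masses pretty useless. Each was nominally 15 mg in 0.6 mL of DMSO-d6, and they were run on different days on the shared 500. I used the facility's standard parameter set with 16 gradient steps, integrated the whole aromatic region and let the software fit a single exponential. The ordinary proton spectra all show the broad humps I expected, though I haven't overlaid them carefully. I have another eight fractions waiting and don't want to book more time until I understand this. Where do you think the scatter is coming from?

My best bet is that the standard parameters, usually meant for small molecules, barely attenuate your lignin, leaving the fit sensitive to baseline errors. Next come convection or temperature differences, then viscosity and aggregation changes from damp DMSO or uneven concentration.

You can check without booking time. Overlay the proton spectra, correct the DOSY baselines and refit identical regions, avoiding sharp peaks. If much more than 10% of the signal survives the last step, you need more attenuation. Then fit residual DMSO from the early steps, expecting roughly 7 × 10⁻¹⁰ m²/s at 25 °C. If it varies along with the lignin, suspect convection, temperature or viscosity.

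Next time, dry and mix the lignin, then dissolve 5 to 8 mg overnight in 0.6 mL from a fresh ampoule. Equilibrate for 15 minutes at 25 °C and use convection compensation without spinning. Start with a 150 ms diffusion delay and 4 ms gradients (2 ms per bipolar half), adjust until about 5% survives, and collect 32 steps.

Run one tube three times, then three preparations, aiming for agreement within 10%. If only the preparations scatter, try 0.05 M LiCl against aggregation, with SEC as your fallback. Even repeatable values are averages over a broad distribution, so normalise to DMSO and report the masses as apparent.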